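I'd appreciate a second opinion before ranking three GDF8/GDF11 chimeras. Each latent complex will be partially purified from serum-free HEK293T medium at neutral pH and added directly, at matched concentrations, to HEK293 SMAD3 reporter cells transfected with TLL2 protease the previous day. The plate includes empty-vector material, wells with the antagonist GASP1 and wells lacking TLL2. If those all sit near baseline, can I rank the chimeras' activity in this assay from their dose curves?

Yes, you can. Preparations like yours mislead when they are activated with acid, because acid-treated HEK293T material stimulates this reporter even without an expressed ligand. Your complexes will stay at neutral pH and be activated by TLL2, which works on latent GDF8 and GDF8/GDF11 chimeras without raising that background. Your plate also already has the controls needed to attribute the response to released ligand.

Subtract the baseline, fit each dose curve, and compare the half-maximal concentrations and plateaus across replicates. Go ahead with the layout you have and rank them from those fits.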